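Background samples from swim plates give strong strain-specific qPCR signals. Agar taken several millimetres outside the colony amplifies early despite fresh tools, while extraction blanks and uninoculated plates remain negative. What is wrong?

Most likely nothing is wrong with the qPCR, and your background agar contains cells. The visible edge marks only where they become dense enough to see, and swimmers can be several millimetres ahead of it. A thin, hazy gel can hide a large population, so early amplification need not mean carryover. Your negative controls argue against contaminated reagents or medium.

The next possibility is that surface moisture is spreading cells, or that liquid is drawn from the colony as you remove the plug. Dry plates consistently, keep them level, and take the outermost samples first. Free DNA is a less likely source of such a strong signal.

To distinguish these, sample at 2, 5, 10 and 20 mm beyond the edge in two directions, splitting each sample between qPCR and plating. Plate dilutions out to 10⁻⁶, since nearby clear agar can hold roughly 10⁷ CFU/mL with Bradyrhizobium diazoefficiens, though your strain may differ. Colonies and signal that decline together with distance indicate an invisible front, while patchy positives suggest moisture or carryover. Signal without colonies suggests free DNA or dead cells, provided the melt curve or product size is correct. For a quicker check, mark the edge and look for swimmers just beyond it by phase contrast.

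Use uninoculated plates incubated alongside as your background, and do not subtract the outside signal, since it probably represents real migration. If you need a negative region on the same plate, sample earlier or farther out, avoiding gaps between colonies, and confirm by plating that it is empty. Define the front by a fixed copy number per plug.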